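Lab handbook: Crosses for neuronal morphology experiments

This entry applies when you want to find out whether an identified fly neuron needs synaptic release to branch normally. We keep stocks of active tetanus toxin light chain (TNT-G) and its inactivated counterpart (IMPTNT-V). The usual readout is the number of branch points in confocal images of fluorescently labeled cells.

1. Raise reporter-only flies beside both toxin crosses, matching driver and background. IMPTNT-V may retain activity and can slightly change branching, so using it as your sole baseline can mask subtle effects.

2. Compare each toxin line with reporter-only flies, then with each other, giving confidence intervals. This separates the total change, the control's shift and the active toxin's extra effect.

3. Accept IMPTNT-V as neutral only if its interval against reporter-only flies excludes meaningful shifts. Evidence comes from one cell type, so each new neuron needs checking.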